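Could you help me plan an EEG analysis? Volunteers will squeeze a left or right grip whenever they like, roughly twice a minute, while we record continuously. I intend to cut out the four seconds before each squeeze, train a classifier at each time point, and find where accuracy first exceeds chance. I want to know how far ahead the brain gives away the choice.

First test whether the EEG forecasts the choice at all. Cutting backward from squeezes selects data using a future event. In a slowly changing random walk that cannot forecast anything, this selection still produces an early climb in accuracy. Its share in real EEG results is unknown, and a real climb could also reflect a predictive bias.

1. Place windows at regular times throughout the recording, each containing only past samples.
2. Label every window with the next squeeze. Never select or group windows by how soon that squeeze comes, even during scoring, because that brings the problem back.
3. Train on some blocks and test on the others.
4. Compare accuracy with your squeeze-aligned curve and with a baseline that uses no EEG, such as always guessing the commoner hand in the training blocks.

If these regular windows beat the baseline, claim prediction. If only the aligned analysis succeeds, report that completed squeezes can be classified, and do not call its first significant point the time of decision.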